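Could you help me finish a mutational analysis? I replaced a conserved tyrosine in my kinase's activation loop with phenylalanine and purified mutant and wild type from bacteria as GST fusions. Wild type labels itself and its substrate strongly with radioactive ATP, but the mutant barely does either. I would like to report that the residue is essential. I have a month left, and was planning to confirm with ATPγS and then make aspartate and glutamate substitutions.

Spend the month first on testing the same mutant with a second tag. A conservative loop mutant can be almost silent as a GST fusion and active as an MBP fusion, even when wild type works as both. Switching to ATPγS would just measure the same construct again.

1. Purify wild type, mutant and a kinase-dead control in parallel, each with GST and with MBP. Make independent preparations so that you can estimate variation.
2. Cleave part of each preparation, remove the tag, and include that protein too. This is a precaution, as differences in folding or phosphorylation acquired during expression may survive cleavage.
3. Measure autophosphorylation and substrate phosphorylation side by side, using equal molar kinase concentrations within the linear range.
4. For each format and readout, calculate relative activity as (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate). Ask whether formats differ more than independent preparations do.
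5. If values are always near zero, report that the residue is required in vitro. If activity is always retained, report that phenylalanine is tolerated. Otherwise, describe a construct-dependent effect and examine aggregation, stability and loop phosphorylation.
6. When time allows, express the mutant from its native promoter in a null background beside a wild-type rescue, confirming comparable protein levels. Failure to rescue could reflect either regulation or catalysis.

The acidic substitutions can wait. They can abolish activity even where phenylalanine is tolerated, and any claim that the tyrosine is phosphorylated needs direct detection.

Evidence for this tag effect is narrow, and its cause and frequency are unknown. MBP might stabilize a fragile mutant, or GST dimerization might worsen its defect, so neither is automatically the truer result. If you finish only the GST work, name the tag in your conclusion and call it provisional.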